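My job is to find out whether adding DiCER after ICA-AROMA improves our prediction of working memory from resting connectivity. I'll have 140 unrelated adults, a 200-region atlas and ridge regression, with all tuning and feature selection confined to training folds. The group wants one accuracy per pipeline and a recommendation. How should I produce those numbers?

Everyone will ask about leakage, but the participants are unrelated and the test folds play no part in building the model.

What bothers me more is that all my validation begins after the features have been made. Reshuffling the products of an upstream step can't tell me how much they depend on that step. Plankton researchers face this when they infer feeding from RNA. A seasonal switch can appear with one reference database and vanish with another, probably because of gaps in the references, and resampling the reads never reveals it.

My upstream commitment is the ICA decomposition. It starts randomly, so another run removes different components and hands DiCER different residuals. Every fold would inherit the same arbitrary draw, and I could credit DiCER with a gain, or blame it for a loss, that the next run would erase.

I can't count on 140 people to smooth this away. AROMA's randomness persists at cohort level, and DiCER magnifies its effect on motion benchmarks. Prediction accuracy can itself move by a few hundredths in r, about as much as pipelines differ.

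So I'll run AROMA with ten recorded seeds and check that cached outputs aren't being reused. Each repetition will go separately through tissue regression, DiCER or no DiCER, connectivity and prediction, on identical folds. I won't average the matrices first. I'll report each pipeline's mean accuracy and range, and say so if their order changes between runs.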